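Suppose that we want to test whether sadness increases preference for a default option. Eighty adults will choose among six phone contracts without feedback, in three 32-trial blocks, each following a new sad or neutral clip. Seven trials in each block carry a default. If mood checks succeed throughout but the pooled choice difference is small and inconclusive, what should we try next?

Before adding more clips, notice how much of the measurement already follows earlier exposure. A system that reacts strongly to something new may react little once accustomed to it. In cell culture, a drug that blocks compartment acidification can sharply lower virus yield when newly added, yet leave it normal when present throughout, possibly through compensation.

Our later blocks resemble the long-treated cultures. They probably dilute the contrast, and could lead us to drop a correct hypothesis.

Successful mood checks do not exclude this. For reasons not yet understood, each new clip can move ratings while doing much less to decisions, so a three-block average may lack a third to a half of the first effect. Inspect the choice differences by block, treating this as exploratory. Then recruit fresh participants, place all 21 default trials among the first 32, and postpone secondary trials. Preregister the first-block group difference as the primary test.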